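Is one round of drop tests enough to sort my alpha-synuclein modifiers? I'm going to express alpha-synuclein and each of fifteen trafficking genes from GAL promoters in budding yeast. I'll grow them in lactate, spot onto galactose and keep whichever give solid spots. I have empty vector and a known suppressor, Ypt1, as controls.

**Best answer:** First test whether the route onto the plate changes the answer. In yeast polyQ assays, a real suppressor induced together with the toxic protein gives only scattered colonies straight from lactate, yet grows uniformly after a night in galactose. That hasn't been established for alpha-synuclein, but keeping only solid spots would lose hits if it applies.

Take fresh transformants of vector, Ypt1 and one candidate. Split each lactate culture, and put half into 2% galactose overnight. Match densities and spot tenfold dilutions of both halves on galactose and glucose.

If rescue is uniform only after preinduction and the vector stays inhibited, preinduce the whole set. If direct spots already show uniform rescue, keep your plan. Should the vector grow, look at alpha-synuclein expression. Should Ypt1 fail both ways, look at its expression and the induction time.

On any direct plates, count stray colonies against the vector before rejecting a gene. Retransform candidates that beat their identically handled control, and confirm that they still make alpha-synuclein.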